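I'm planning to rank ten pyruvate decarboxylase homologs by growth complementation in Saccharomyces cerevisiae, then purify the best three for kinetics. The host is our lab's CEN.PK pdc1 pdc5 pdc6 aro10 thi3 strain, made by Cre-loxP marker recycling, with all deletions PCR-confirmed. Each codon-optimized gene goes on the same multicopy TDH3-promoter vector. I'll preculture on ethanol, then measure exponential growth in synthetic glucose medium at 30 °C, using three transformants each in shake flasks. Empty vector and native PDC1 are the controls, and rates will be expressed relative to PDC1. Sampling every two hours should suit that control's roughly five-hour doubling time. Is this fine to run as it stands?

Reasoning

The selection itself makes sense. A strain without pyruvate decarboxylase should fail to grow in batch glucose, and ethanol preculture avoids selecting glucose-tolerant suppressors beforehand. Three transformants should expose much of the plasmid copy variation. Growth will mix expression with catalytic quality, but that is tolerable when purified kinetics come next.

The number that stops me is the five-hour doubling time. Ordinary CEN.PK doubles in about two hours or less in synthetic glucose, and strongly expressed PDC1 ought to restore much of that rate. Plasmid burden could cost something, but such a large gap suggests that your reference is limited by something besides the amount of decarboxylase. If so, every reasonably active homolog could reach the same ceiling, and normalizing to PDC1 would make them all look fully effective.

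What might set that ceiling? Thi3 regulates thiamine genes, so its deletion could restrict cofactor supply, although the thiamine in standard medium makes that less compelling. The construction history is another candidate. Repeated marker recycling leaves loxP sites scattered through the genome, and later rounds of Cre can recombine them, rearranging chromosomes. PCR showing that each gene is gone does not necessarily exclude that, or other mutations acquired along the way. I can't identify the cause from here, but I think a host limitation is a substantial risk to the ranking.

I would hold the full screen for one comparison, growing your PDC1 strain beside the Pdc-positive parent carrying the same PDC1 plasmid in the same medium. If both are equally slow, the vector or medium is the likely limit, whereas a much faster parent points to the host. Unless you can remove that limit, use growth only to identify functional homologs, and choose your three by decarboxylase activity in cell extracts.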